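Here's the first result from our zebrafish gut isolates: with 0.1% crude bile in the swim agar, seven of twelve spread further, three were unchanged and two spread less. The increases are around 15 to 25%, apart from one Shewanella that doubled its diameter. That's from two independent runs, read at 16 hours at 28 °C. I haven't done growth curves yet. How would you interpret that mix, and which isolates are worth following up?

Your most convincing response is the Shewanella. The 15 to 25% gains remain provisional after two runs and may simply reflect a weaker gel, since 0.1% bile salts can soften swim agar. Crude bile may also supply nutrients. The two decreases most likely reflect growth inhibition, which softening could mask in the unchanged three. Halo size combines gel firmness, growth, swimming and chemotaxis, so you cannot yet say which changed.

Prioritise the Shewanella, then one consistent modest responder and one reduced spreader, with a motile but unchanged isolate for comparison.

Start with growth curves for all twelve at 28 °C in matching broth, with and without 0.1% bile, using bile blanks. Bile preparations differ, so check yours by comparing how far identical beads sink in uninoculated plates with and without it. If the bile plates are softer, raise their agar until firmness matches. Then repeat the plates in triplicate with matched volumes and drying times, measuring at three or four times to separate faster expansion from shorter lag. Any isolate whose spreading still changes without a growth difference moves up the list. An unrelated surfactant, such as 0.02% Tween 80, helps test for wetting but cannot rule out softening.

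Give the Shewanella a dose series from 0.01 to 0.3%, matching firmness at each dose, and check whether it is spreading across the surface. If the halo is within the agar, use tracking in broth with and without bile to test speed, and a capillary assay to test attraction. Crude bile is usually bovine or porcine, whereas zebrafish mainly make a bile alcohol sulfate, so try fish bile before drawing conclusions about the host.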